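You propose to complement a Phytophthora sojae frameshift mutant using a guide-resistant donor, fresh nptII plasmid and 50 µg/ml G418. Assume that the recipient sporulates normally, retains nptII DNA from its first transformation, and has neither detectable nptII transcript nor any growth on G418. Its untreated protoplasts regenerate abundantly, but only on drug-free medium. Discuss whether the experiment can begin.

The proposal uses something switched off as its blank, which is unsafe whenever enough activity lingers to register. Asking people to stop aiming in a reaching task, for example, probably leaves some strategy that is then misread as unconscious learning. The equivalent here would be incompletely silenced nptII, which lets many untransformed colonies through selection.

That requires some remaining expression and resistance. This recipient shows neither, even as regenerating protoplasts, the very material to be selected.

The experiment can therefore begin as written. Retained DNA doesn't disqualify a fully silent line, because background is negligible and newly introduced nptII still confers resistance. Select at 50 µg/ml, purify colonies through single zoospores, and confirm the replacement and its expression in the ordinary way.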